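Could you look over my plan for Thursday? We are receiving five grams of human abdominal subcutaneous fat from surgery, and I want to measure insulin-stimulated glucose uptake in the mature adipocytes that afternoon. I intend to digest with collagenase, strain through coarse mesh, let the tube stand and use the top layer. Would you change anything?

Go ahead. Collect that layer, wash it gently in warm buffer and start your assay. Your cells come straight from tissue, where mature adipocytes carry ample lipid to float.

Skimming becomes unreliable with adipocytes differentiated in culture. Day-six OP9 cells can be expected to pellet at every stage, even above 35 µm, whereas human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can produce floaters. That unexplained difference means checking both fractions and gently sorting by size when adipocytes sink. Your surgical sample needs no such extra work.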